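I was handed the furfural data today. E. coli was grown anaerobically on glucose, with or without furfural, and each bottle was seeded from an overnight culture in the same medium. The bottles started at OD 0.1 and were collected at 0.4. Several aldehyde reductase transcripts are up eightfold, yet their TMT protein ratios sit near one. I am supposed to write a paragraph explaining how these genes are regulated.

My first thought is translational repression, but two doublings leave f = 0.1/0.4, or a quarter, of the biomass inherited. The RNA is only minutes old.

What did the control bring along? Its overnight could have accumulated acetaldehyde and induced these reductases, while the treated overnight cleared its furfural and relaxed. Matching the media wouldn't prevent that, and unremarkable RpoS targets wouldn't exclude it.

I therefore need reductase levels in each inoculum separately. Calling them T for treated and C for control, relative to steadily growing controls, I expect a protein ratio of [fT + (1 − f)r]/[fC + (1 − f)]. With my mRNA ratio r = 8, guesses of T = 2 and C = 23 would erase the difference entirely.

I'll also look for abundant control protein despite scarce mRNA, and standardize RNA and protein log ratios separately because TMT compresses them. Then I'll request samples after eight exponential doublings. A surviving gap would favor regulation.

For now I'll write: "Transcripts were induced without a detectable protein difference after two doublings, possibly because of inoculum carryover."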